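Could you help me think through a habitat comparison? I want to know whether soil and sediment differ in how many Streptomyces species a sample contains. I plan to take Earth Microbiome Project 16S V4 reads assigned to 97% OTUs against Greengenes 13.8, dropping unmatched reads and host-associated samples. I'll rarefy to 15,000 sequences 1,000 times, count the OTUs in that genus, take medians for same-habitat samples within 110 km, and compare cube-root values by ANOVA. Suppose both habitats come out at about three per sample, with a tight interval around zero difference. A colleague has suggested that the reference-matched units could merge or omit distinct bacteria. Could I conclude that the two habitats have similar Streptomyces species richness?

The question is whether three OTUs represent a comparable number of species in each habitat, which depends on what each step does to Streptomyces in particular.

Extraction is meant simply to release DNA, but it also selects among cells. Streptomyces spores resist lysis more than mycelium does, and their GC-rich DNA can amplify less efficiently. Bead beating reduces the first bias, but either could push scarce populations below detection. Rarefaction adds to this, since a genus making up 0.1% of reads contributes only about 15 sequences. These losses could matter, although their balance between habitats is uncertain.

The larger problem comes from the amplicon and its clustering. V4 is about 250 bases long, so a 97% threshold admits roughly seven differences from a reference. Streptomyces contains hundreds of described species with unusually similar 16S genes. Many differ by only a few bases in V4, and many are identical there. Most of the genus therefore falls into a handful of OTUs. Dropping unmatched reads is probably a smaller concern for such a well-represented genus, but the merging that the colleague suggests is severe.

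That merging would have to preserve proportional differences to be harmless, and it does not, because the count saturates. A sample with five species and another with fifty could both occupy the same three OTUs. Repeated rarefaction, medians and transformation cannot restore the missing distinctions, and the compressed scale itself encourages a tight interval around zero.

Similar species richness therefore cannot be concluded. The result shows only similar numbers of detectable Streptomyces-assigned 97% V4 OTUs at this depth, and true richness could still differ severalfold. Exact sequence variants would help somewhat but would still merge species. Answering the question requires a more discriminating marker, such as rpoB or gyrB amplified with Streptomyces-targeted primers and compared at matched coverage, or sufficiently deep metagenomics.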